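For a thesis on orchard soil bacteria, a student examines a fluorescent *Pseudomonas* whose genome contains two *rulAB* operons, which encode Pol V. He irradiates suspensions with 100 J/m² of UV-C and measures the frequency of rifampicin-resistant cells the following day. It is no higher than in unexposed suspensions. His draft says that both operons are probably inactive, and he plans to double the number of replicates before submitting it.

The same radiation that creates mutations also kills the cells that would carry them, so a measured response depends on dose as well as on genes.

**1. Why would extra replicates fail to support his conclusion?**

Replicates reduce random error, but an excessive dose biases them all alike. A pseudomonad that seems inert at 100 J/m² can show induction of up to tens of fold at a small fraction of that exposure. Heavy killing is the probable reason, and it is invisible once survivors have regrown. Having two Pol V operons is no guarantee of UV tolerance. His draft should read "inconclusive; lower doses not tested" and make no claim about the operons.

**2. Which experiment should he run in their place?**

He should share each of several independent mid-exponential cultures across 0, 2, 5, 10, 20 and 100 J/m². Medium, cell density and depth should stay fixed so that shielding is equal. Control strains with and without Pol V receive every dose too.

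He then measures survival immediately in the treated suspensions, grows them overnight away from light, and counts resistant and viable cells. Dividing the first count by the second gives mutant frequency. At each dose he calculates:

Induction = median frequency with UV ÷ median frequency without UV.

A rank-based test, adjusted for multiple comparisons, assesses the differences. Strongest induction or severe killing at the bottom dose calls for still lower ones. No killing at any dose calls for checking the lamp and shielding.

**3. What could he then claim?**

He can report induction alongside its dose and survival. A flat series that includes low, well-tolerated exposures justifies "not detected". A rise demonstrates mutability, but linking it to *rulAB* needs genetic evidence such as deletion and complementation, because modest responses occur without Pol V. Few strains underpin the suggested range, so he must locate his isolate's useful doses from his own counts.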